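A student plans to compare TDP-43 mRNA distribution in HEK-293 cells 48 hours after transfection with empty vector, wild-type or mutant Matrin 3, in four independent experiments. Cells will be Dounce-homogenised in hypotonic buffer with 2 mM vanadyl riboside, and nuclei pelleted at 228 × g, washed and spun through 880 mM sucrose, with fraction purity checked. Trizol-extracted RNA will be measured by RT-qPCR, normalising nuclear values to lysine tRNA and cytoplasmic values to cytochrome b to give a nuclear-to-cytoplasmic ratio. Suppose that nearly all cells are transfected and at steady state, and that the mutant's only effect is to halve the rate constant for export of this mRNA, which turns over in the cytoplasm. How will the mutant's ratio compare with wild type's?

Your qPCR measures how much TDP-43 mRNA sits in each fraction relative to a reference, so we need to connect those amounts to export. At steady state, with turnover in the cytoplasm, the export rate constant times the nuclear amount equals the decay rate constant times the cytoplasmic amount. The nuclear-to-cytoplasmic ratio is therefore the decay constant divided by the export constant.

Could altered expression or degradation give the same signal? Transcription drops out of that ratio because it scales both pools together. Faster cytoplasmic decay would mimic slower export, but it would have to double to produce the same shift, and your premise leaves it unchanged. The same premise holds lysine tRNA and cytochrome b steady, so using different references multiplies the ratio by a constant that cancels between mutant and wild type. If export were unaffected, the two ratios would match.

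The signal could be partly hidden by cytoplasmic RNA carried into the nuclear pellet. If carryover supplied half of the wild-type nuclear signal, for example, a true doubling would read as 1.5-fold. Washing, spinning through sucrose and checking purity make contamination on that scale unlikely, and a smaller amount would only trim the effect.

You should expect the mutant's ratio to be about twice wild type's, equivalent to roughly one cycle in the normalised nuclear-versus-cytoplasmic Ct difference. The change will come from the nuclear pool, which builds to about double until export again matches synthesis. The cytoplasmic level should stay about the same, since the same number of transcripts eventually arrives per hour and they decay at the same rate.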